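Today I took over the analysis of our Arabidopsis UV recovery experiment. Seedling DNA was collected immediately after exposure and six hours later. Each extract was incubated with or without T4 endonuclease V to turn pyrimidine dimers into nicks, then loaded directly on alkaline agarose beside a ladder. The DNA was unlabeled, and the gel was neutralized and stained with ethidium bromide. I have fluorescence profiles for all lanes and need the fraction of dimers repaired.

A rushed answer would count every strand break as a dimer, including breaks made during extraction. The lanes without enzyme let me subtract those in the normal way.

Does direct loading matter too? It would if the nicks had been filled with something like CF680R-dUTP, where fluorescent impurities from the stock can overlap genomic DNA and call for P30 cleanup. Here the DNA went into the wells unlabeled, so no such stock was involved. I can use these profiles as they are.

I will convert migration distance to length with the ladder, remove gel background, and divide each lane into slices. With intensity I and length L in kilobases for each slice, the number-average length is N = ΣI / Σ(I/L). Dimers per kilobase then equal 1/N with enzyme minus 1/N without it.

The fraction repaired is one minus the ratio of the six-hour dimer frequency to the starting frequency. Before reporting it, I will check that the image is unsaturated and the smears lie within the gel's sizing range.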